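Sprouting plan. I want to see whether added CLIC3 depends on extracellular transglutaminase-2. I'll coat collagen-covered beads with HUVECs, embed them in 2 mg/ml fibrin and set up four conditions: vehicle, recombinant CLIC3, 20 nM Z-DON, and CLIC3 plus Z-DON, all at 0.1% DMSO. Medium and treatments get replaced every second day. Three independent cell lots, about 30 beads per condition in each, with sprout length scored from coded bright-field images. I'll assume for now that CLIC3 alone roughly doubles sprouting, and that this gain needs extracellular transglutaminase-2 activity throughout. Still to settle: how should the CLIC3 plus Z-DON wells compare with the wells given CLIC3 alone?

If the extra sprouting requires extracellular transglutaminase-2 activity throughout, the outcome depends on whether Z-DON keeps that enzyme inhibited while leaving the cells able to sprout.

One concern is the dose, since 20 nM is around the nominal half-inhibitory concentration for the purified enzyme. However, Z-DON reacts irreversibly with the active-site cysteine, so inhibition accumulates with exposure. The extracellular enzyme is directly accessible and sits in calcium-rich medium, so the much higher doses used to reach the intracellular pool should be unnecessary. A molecule this small crosses a dilute fibrin gel in roughly an hour to a few hours, whereas sprouts grow over days. Newly secreted enzyme and some loss of inhibitor between feeds could leave residual activity, but replacement every second day should limit this.

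Another concern is that Z-DON could harm the cells or suppress sprouting generally, imitating a specific block. To cancel a doubling, it would have to halve growth by itself. That is unlikely at 20 nM, far below the micromolar concentrations commonly applied to cells, and DMSO is matched across conditions. The wells given Z-DON alone would also expose any such effect. A modest fall there could simply reflect a role for transglutaminase-2 in basal sprouting, and the response to CLIC3 could still be judged against that baseline.

The CLIC3 plus Z-DON wells should therefore show clearly less sprouting than those given CLIC3 alone, falling to or near the level of Z-DON alone. With vehicle set at 1 and CLIC3 at about 2, the combination should be near 1, or roughly half the sprout length with CLIC3 alone. Dependence is supported if CLIC3 doubles sprouting over vehicle but adds little in the presence of Z-DON.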